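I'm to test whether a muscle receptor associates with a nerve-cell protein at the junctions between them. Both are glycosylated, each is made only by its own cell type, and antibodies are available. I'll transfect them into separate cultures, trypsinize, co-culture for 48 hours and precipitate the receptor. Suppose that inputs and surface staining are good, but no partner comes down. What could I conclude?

Trypsin damage is the obvious worry, but two days allows surface proteins to be replaced.

I pause longer over having just one component on each side. Stripped-down systems can miss interactions that need support from nearby molecules. Small assemblies of the synaptic scaffold gephyrin, for instance, hold a partner stably only when given lipids, probably because these encourage a necessary self-contact. Likewise, some baits capture a neighbour's protein only when their own cell expresses it too.

For that to mislead me, the real muscle cell would have to carry the nerve protein, and it doesn't. A complex needing both in one membrane couldn't form at the junction either. So I'll run the ordinary mix, with a no-bait control, and report a blank as association between cells undetected under these conditions.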